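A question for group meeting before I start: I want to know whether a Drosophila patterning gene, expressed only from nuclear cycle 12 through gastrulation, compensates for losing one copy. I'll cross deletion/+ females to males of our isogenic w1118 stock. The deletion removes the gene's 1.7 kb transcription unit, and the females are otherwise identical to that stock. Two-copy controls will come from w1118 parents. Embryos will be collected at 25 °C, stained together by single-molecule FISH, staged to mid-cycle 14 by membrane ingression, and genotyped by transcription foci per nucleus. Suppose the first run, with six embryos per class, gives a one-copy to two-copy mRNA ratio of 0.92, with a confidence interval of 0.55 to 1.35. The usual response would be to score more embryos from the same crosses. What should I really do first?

Your interval only just excludes the 0.5 expected without compensation, and it covers everything from slight to complete compensation. More embryos will narrow it, so the question is whether they would narrow it around a biased value.

The two classes have different mothers, which would matter if the gene acted in oogenesis. But it is expressed only from cycle 12 through gastrulation, and the females are otherwise identical to your stock, so there is no evident route to a maternal effect that would justify new crosses. Staging matters for such a transient transcript, but you match it by membrane ingression, and the remaining age differences should mostly add scatter. Staining together removes batch differences. Crowded spots could compress the ratio, although hiding nearly a twofold difference would take merging severe enough to be evident in the images.

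That leaves the genotypes, since a ratio near one is also what you would get if your one-copy embryos were really their wild-type siblings. Bursting or homolog pairing can make two alleles look like one in a given nucleus. However, you have many expressing nuclei per embryo, and a two-copy embryo should show two well-separated foci in plenty of them. Your design also already contains the comparison that would reveal a failure: embryos from w1118 parents are known to have two copies, and if foci were unreliable at this stage, some of those would look like one-copy embryos too. Nothing you describe suggests that, and confirming it needs no new material.

I am fairly confident that your limitation is simply having six embryos per class. If the scatter stays similar, four times as many would roughly halve the interval on a log scale, giving about 0.74 to 1.15 if the estimate happened to stay at 0.92. That would establish substantial compensation, though it would not prove it complete.

Go ahead and score more embryos from the same crosses, fixing the target now at about 24 per class, and call the foci blind to cross so that the controls test your genotyping as you go.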